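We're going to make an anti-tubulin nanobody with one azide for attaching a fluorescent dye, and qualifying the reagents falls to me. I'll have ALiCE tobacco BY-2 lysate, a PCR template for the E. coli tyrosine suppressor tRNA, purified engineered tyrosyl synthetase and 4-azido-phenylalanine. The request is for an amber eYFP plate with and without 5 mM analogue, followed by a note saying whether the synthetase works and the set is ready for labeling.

Fluorescence on this plate appears whenever a loaded suppressor tRNA carries the ribosome past the amber codon. In BY-2 lysate, that happens with this tRNA and analogue even if I add no synthetase. Take the analogue away and all the fluorescence goes, background included. The requested pair of wells therefore can't show that our enzyme works, and I need a reaction missing only the enzyme.

My procedure will be this:

1. I'll assemble 100 µl complete reactions (C) in a 96-well plate, with 5 nM reporter, 50 nM tRNA template, 3 µM synthetase and 5 mM analogue from a 100 mM stock in 20% DMSO.
2. Alongside them, I'll set up identical reactions with the synthetase replaced by its buffer (H). I'll also include no-analogue reactions, amber-free eYFP (R) and a template-free blank.
3. The plate will shake at 500 rpm for 48 hours at 25 °C and 75% humidity. I'll excite at 485 nm, read at 528 nm and subtract the blank.
4. I'll look at H first. If it's at blank level, the requested comparison will do. If it's higher, the enzyme gets credit only for (C − H)/R, and that gain must hold up in separate runs.
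5. If C and H are indistinguishable, I'll record activity as unproven and titrate the enzyme from zero. With both near R, I'll start by trying less analogue or tRNA, keeping an H reaction at each level.

The dye also needs an actual azide, and brightness doesn't tell me which residue went in. I'll make a small amount of the nanobody and try click labeling it.

My note will give two verdicts. I'll pass the synthetase if C reproducibly exceeds H, and I'll clear the set for labeling once the trial nanobody takes up the dye.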